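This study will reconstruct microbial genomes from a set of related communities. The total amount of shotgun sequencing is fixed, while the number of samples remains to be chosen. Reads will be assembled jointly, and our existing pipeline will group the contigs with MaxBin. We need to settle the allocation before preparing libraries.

Customary practice maximizes sample number, yet at constant total depth this degrades MaxBin, MetaBAT and CONCOCT on simulated data. A multinomial mixture of raw counts benefits instead, as long as species have distinct abundance profiles. Because laboratories disagree, we will simulate our budget across 5, 10, 20, 40 and 80 samples, scoring MaxBin and the mixture against the known genomes. Coverage will remain separate by sample. If MaxBin holds up, we will sample widely. If it declines, we will start from 10–20 deeper samples, or adopt the mixture if many are essential.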